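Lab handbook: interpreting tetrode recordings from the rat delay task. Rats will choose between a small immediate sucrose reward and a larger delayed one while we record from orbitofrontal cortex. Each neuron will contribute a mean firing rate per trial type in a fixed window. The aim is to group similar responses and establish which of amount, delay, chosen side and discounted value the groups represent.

Most people would first take the variable subset with the highest adjusted mutual information (AMI) against the clusters. In macaque juice choice, that yields about half regression's count, and different variables, once two-cluster solutions are excluded. The procedures aren't equivalent and the true count is unknown, so check both in rats.

1. Pool only sessions with identical trial types and similar relative values, so responses are comparable.
2. Centre and unit-scale responses and candidates to compare shapes. Mirror responses to allow either sign.
3. Run spherical k-means, checking silhouettes against shuffled responses to confirm that clusters exist.
4. Assign responses to each subset's nearest signed variable and compute AMI against the clusters. Skip two-cluster peaks, which probably reflect mirroring.
5. Obtain a second count by regression, adding variables while each explains at least another 5% of responses.
6. Run both methods on realistic simulated rat responses with planted variables, since only there is the answer known. An AMI undercount favours trying regression's count, while correct recovery makes a low peak worth taking seriously.
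7. Record your working count, and report the best subset at every size so readers can see what that choice changes.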